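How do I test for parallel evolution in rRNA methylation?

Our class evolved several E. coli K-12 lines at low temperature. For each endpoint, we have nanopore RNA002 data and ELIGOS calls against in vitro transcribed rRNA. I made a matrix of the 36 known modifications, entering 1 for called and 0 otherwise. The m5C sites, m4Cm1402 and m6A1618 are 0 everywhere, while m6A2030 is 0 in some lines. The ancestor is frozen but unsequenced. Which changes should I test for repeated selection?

Best answer: Recode the matrix before testing anything. Your apparently perfect parallel losses are the sites this workflow normally misses in wild type. They would be zeros even if nothing had evolved. Keep m6A2030, though. Unlike m6A1618, it is normally detected, so dropping m6A as a class would remove your best lead.

1. Sequence the ancestor's rRNA and analyse it exactly as you did the endpoints. This decides which columns are informative. Treat the pattern I described as provisional until you have checked it, since other groups' results are mixed and a different kit, basecaller or calling program can change it.

2. Set initial limits of adjusted P ≤ 0.00001 and odds ratio ≥ 2.5, where the odds ratio is (native errors/native correct)/(control errors/control correct). Adjust them using the ancestor's known sites.

3. Score a window extending about five bases each way. The 16S m3U1498 signal, for example, can sit five bases upstream. Do not give adjacent hits their own columns.

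4. Replace a zero with "undetermined" wherever the ancestor is also uncalled or coverage is weak. The remaining zeros are candidate losses or reductions.

5. Check the error rate behind each candidate. If it resembles the unmodified RNA, loss is supported. If it resembles the ancestor, suspect the threshold. Anything between suggests partial modification, although you cannot read an exact fraction from it.

6. Sequence rlmJ and its promoter in lines lacking the A2030 signal. Validate with SELECT or oligonucleotide mass spectrometry, including knockout and complemented controls if possible. Complete loss there should roughly halve m6A in purified 23S, but that total cannot locate the change.

Run your parallelism test on the confirmed changes, treating undetermined entries as missing data. To bring the hidden sites into the analysis, measure them another way, using mass spectrometry or CHEUI for m5C.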